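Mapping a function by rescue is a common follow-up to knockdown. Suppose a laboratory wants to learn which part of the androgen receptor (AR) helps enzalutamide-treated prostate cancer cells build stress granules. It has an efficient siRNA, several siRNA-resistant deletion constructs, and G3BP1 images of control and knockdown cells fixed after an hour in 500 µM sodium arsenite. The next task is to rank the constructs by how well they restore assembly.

A rescue experiment needs a visible defect, and these conditions are unlikely to provide one. Above roughly 100 µM arsenite, AR's contribution is lost, probably because severe stress bypasses supporting factors. Even empty vector would appear to rescue.

Establish the defect under mild combined stress first. Enzalutamide sensitizes AR-positive cells to about 20 µM arsenite, although neither agent induces granules alone. Give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. Adopt the lowest concentration that yields clear granules with the drug and background levels with vehicle.

Next, compare knockdown and control under that combination at 30, 60 and 75 minutes. Knockdown only delays assembly, so rank constructs at the earlier times, before the gap closes around 75 minutes. This window rests on one line and one siRNA and needs confirming with a second siRNA.

Before interpreting deletions as protein domains, test an AR degrader while verifying that the mRNA persists. Intact assembly would point toward the transcript as the contributor.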